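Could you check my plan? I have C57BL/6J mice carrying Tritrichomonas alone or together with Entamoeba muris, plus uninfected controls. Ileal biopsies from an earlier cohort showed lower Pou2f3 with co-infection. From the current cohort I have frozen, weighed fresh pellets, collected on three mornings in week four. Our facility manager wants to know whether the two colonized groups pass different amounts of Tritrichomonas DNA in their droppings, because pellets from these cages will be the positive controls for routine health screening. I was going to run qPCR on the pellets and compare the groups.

Go ahead with the pellets. Fecal qPCR misleads when it stands in for the population inside the mouse, for example when you are explaining a weaker tuft cell response. Cecal burden can fall while fecal copies hold steady, and it is cecal burden that tracks ileal tuft transcripts. Your manager, however, is asking what the droppings contain. You are measuring that directly, so there is no reason to collect ceca.

1. Use about 150 mg of feces per sample and record the exact mass. Keep each mouse separate, and include the uninfected controls and an extraction blank.
2. Bead-beat, heat for five minutes at 95°C, and bead-beat again before purifying the DNA. Treat all groups identically.
3. Purify the ribosomal DNA amplicon and measure its concentration. Calculate copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs), then make a dilution series from 10⁷ copies downward.
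4. Run Tritrichomonas qPCR alongside those standards. Dilute a few extracts to check for inhibition, and run the E. muris assay to confirm which mice carry both protists.
5. Multiply copies per reaction by the elution volume divided by the template volume, correct for any dilution, and divide by fecal mass. Report copies per gram, since genome content varies between life stages and copies cannot be read as organisms.
6. Average the three log-transformed values for each mouse and compare the groups, allowing for shared cages. Look at the variation between mornings too, because a positive control should be comfortably above the detection limit every time.

If the groups come out alike, report similar fecal Tritrichomonas copies, with a confidence interval for the difference. If one is lower, report that it sheds less DNA per gram. Either reading answers the question, and you can choose the cages with the most consistent signal for your controls.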